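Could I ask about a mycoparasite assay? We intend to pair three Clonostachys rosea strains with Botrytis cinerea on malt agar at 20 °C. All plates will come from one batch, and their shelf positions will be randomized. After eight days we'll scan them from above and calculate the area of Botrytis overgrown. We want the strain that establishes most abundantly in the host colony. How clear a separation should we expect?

People often worry about incubator gradients, but randomizing the shelves keeps those from systematically favouring a strain.

I'd look harder at using a flat image to measure growth in something with depth. Once a spot is covered, further growth there adds no area, and growth below the visible layer never enters the count. Quite different amounts can then produce the same picture.

Botrytis makes a deep, fluffy colony, so Clonostachys could thicken on it or spread beneath it without changing your scan. This happens with Trichoderma, which can invade a host along the agar or grow more densely over an equal area. For your fungus it is only a suspicion, but if it holds, the strains may look closer than they are and you could discard the best colonizer.

To find out, measure Clonostachys DNA on the plates you scan. Collect all the mycelium within each Botrytis outline, including the layer against the agar, and exclude anything outside. Weigh, freeze and homogenize it, and extract a weighed portion. Run absolute qPCR with a tenfold standard series and Clonostachys-specific primers, choosing a target with equal copy number across strains and checking that pure Botrytis gives no signal.

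Calculate copies per whole colony. If strains with matching areas give different totals, cut vertical sections of spare plates to look for denser or buried growth, and base your choice on the totals.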